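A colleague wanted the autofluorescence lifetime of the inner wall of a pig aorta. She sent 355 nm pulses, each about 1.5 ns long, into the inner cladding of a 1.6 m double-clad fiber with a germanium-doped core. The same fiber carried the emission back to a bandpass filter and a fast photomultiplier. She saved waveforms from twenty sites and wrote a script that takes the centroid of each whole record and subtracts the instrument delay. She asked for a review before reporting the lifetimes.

The script should use only the later part of each record. The fiber fluoresces in the tissue's bands, so its light passes the filter. However, that light comes mainly from the launch end, rather than the whole length, and forms an early burst. Aortic emission follows one round trip later, about 16 ns in this probe. If the burst supplies a tenth of the signal, the script will underestimate the lifetime by roughly 1.6 ns.

She should overlay a saline blank on a tissue trace and find the pulse that only tissue produces. She should then open a time gate in the preceding valley, keeping the entire rise and five to seven lifetimes of decay. After removing the constant baseline from the gated signal I(t), she can calculate τ = ΣtI(t)/ΣI(t) − t₀. The offset t₀ is a reference dye's gated centroid minus its known lifetime.

Evidence for this separation comes from one instrument, so she should confirm that her blank is flat inside the gate, the burst does not saturate the detector, and a second dye reads correctly.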